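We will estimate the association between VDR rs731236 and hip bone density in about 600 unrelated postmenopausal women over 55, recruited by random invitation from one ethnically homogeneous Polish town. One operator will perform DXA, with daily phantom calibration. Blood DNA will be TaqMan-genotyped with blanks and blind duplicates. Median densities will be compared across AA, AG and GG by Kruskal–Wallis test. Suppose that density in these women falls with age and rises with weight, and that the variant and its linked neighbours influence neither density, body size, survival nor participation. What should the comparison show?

Consider the history of one copy of rs731236. It enters an egg or sperm at meiosis, independently of when the resulting woman will be born, what she will eat or how much sun she will get. For decades it sits in her cells while her hip loses mineral with age and adapts to her weight, and by assumption it affects neither bone nor body size. It also has no influence on whether she survives or accepts the invitation. During the blood draw, storage and extraction, the cells around it die, but its sequence is unchanged. The assay therefore reads the same allele she was conceived with.

The main concern is that the genotype groups might differ in age, weight or vitamin D status, which an unadjusted test would attribute to genotype. A systematic difference needs some route connecting the allele to those factors. Body size, survival and participation are excluded, and ancestry is an unlikely route among unrelated women from one homogeneous town. An effect through vitamin D that altered density would itself be an effect on density, which is also excluded.

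Chance imbalance remains. With a typical European allele frequency, the groups would contain roughly 240, 280 and 80 women. Assuming an age standard deviation of about seven years, their mean ages would usually differ by a year or so, worth roughly 0.005 to 0.01 g/cm² against a spread between women of about 0.13. Such variation is already part of the sampling noise that the Kruskal–Wallis test allows for.

The comparison should show similar median hip densities in AA, AG and GG, typically within roughly 0.02 to 0.03 g/cm², with no significant difference apart from the usual 5% chance of a false positive. Adjusting for age and weight would improve precision, but the unadjusted comparison is valid as planned.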